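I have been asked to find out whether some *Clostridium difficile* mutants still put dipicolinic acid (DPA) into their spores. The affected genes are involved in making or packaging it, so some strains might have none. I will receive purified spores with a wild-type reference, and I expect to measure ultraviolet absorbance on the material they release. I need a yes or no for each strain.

The usual approach is to read boiled supernatant against buffer, but that could give me a false yes. Nearly DPA-free *C. difficile* mutants can show high A270 without ever being boiled. I will therefore match each boiled aliquot with an equal one held at 37°C for the same hour, wild type included, and subtract the unboiled supernatant's reading. The pair must come from one preparation, since the background changes between preparations. I will also run those supernatants through a terbium fluorescence assay, which removes the false signal, and write yes only where it confirms DPA.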